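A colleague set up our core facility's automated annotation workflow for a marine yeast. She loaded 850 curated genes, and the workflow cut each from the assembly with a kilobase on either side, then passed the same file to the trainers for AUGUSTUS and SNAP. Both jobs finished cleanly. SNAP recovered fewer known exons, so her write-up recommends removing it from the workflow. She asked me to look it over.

The recommendation is premature, because that kilobase is an untuned training setting. Flank length can matter as much as gene count. Long flanks may cost SNAP up to about ten points of exon sensitivity and specificity while leaving another finder unharmed. Evidence across species and programs is thin, so she should check directly. She should export the same genes with 250, 500 and 1,000 bases per side, train both programs on each, and score exact exon matches within withheld genes. Each program keeps its best length, and only then should she compare them on untouched test genes.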